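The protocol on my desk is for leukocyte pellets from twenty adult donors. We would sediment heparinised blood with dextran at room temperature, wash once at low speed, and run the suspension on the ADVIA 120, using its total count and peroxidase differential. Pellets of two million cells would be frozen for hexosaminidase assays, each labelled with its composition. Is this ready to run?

What gives me pause is that identity is read from a cell's contents after we have worked on the cell. Stress can strip away an identifying signal and leave its owner in place, so a count reports a disappearance that never happened. Inner ear hair cells given high doses of cisplatin are like this: their marker protein fades, probably because protein synthesis stalls, and they look lost although they remain.

Our marker is myeloperoxidase, and our stress is the isolation. The paler neutrophils would be counted under another name, so the labels would overstate monocytes and understate neutrophils. Since those cells differ in enzyme activity, we could misjudge a donor's result.

So it isn't ready. Even gentle dextran sedimentation makes neutrophils release myeloperoxidase, and this analyser puts some in its monocyte gate. I'll record each donor's differential on untouched blood. For the suspension, I'll keep the total from the unaffected nuclear baso channel, and divide two million by that concentration to get the aliquot volume. I'll disregard its automated differential, flagged or not, and label each pellet with fractions counted on a stained cytospin.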